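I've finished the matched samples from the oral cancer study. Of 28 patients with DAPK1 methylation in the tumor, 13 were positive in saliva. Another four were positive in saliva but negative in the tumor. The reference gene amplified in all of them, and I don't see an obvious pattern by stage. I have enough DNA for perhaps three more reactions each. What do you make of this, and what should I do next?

This looks like a real but insensitive saliva signal, and 13 of 28 (46%) is plausible for a single marker. Most misses probably reflect too little tumor DNA. Saliva DNA comes largely from leukocytes and normal epithelium, so the reference can amplify well with no tumor copies present.

The four saliva-only positives could reflect methylation in the surrounding mucosa, a tumor sample that missed the methylated cells, or background from incomplete conversion.

Before using any DNA, compare reference Cts between the 13 detected and 15 missed patients, since later Cts in the misses would suggest low input. Also compare tumor methylation level and site, and check tumor content in the four discordant cases.

Then spend two reactions on each of the 19 discordant salivas and a few concordant ones, using the same assay with methylated, unmethylated, unconverted and water controls. Intermittent positives suggest sampling at the detection limit, while consistent negatives with good input suggest little shedding. If the four repeat, sequence their products to check conversion, and test adjacent mucosa if available.

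Keep the last reaction for droplet digital PCR if copies seem scarce, or a multiplex with a second marker if the misses stay negative. If positives are intermittent, that multiplex could include a DAPK1 assay on the opposite strand, which is a separate template after conversion. The gain in saliva is uncertain, so weigh added cases against added false positives. Report the original calls with repeats alongside, and run age- and smoking-matched cancer-free salivas to establish background.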